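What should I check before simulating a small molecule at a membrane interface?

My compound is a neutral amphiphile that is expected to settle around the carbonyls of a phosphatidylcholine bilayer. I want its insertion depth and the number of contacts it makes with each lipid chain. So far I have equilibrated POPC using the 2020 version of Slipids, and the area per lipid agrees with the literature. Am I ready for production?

Your compound sits at the carbonyls, exactly where the 2020 version pays for its improved headgroup and glycerol order. In POPC, expect roughly fourfold larger sn-1 order errors and two esters at the same depth. Area and overall order error barely respond, so neither can clear the model. Start from the original Slipids, and test both versions without solute.

1. Match the settings, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs.

2. Obtain S = ⟨3cos²θ − 1⟩/2 for individual hydrogens, with θ measured between the C–H bond and the membrane normal. Take the mean absolute deviation from NMR separately for the headgroup plus glycerol, sn-1 and sn-2.

3. Examine C2 and C3 closely. Hydrogens on one carbon are split if their values differ by more than 0.02. The update repairs glycerol g1 splitting but adds false splitting in sn-1. Neither version gets the top of sn-2 quite right.

4. Plot each ester's density and find its mean distance from the bilayer center. This matters most for your depths. The quantity |z(sn-2)| − |z(sn-1)| should be positive by more than its block-averaged uncertainty, and overlap warns of wrong backbone conformations. Check that the sn-1 terminal methyl lies deeper too.

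5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to your temperature. Luzzati thickness is the distance between the points where water reaches half its bulk density.

6. Adopt whichever version best describes the segments your compound touches. That will probably be the original, in which case you should report that detailed glycerol contacts remain uncertain.

The evidence is thin beyond POPC near room temperature, and the expected ester offset comes from structural reasoning. The consequences for solutes are also untested. Since you want contacts for each chain, repeat your main runs with both versions and see whether the conclusion survives.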